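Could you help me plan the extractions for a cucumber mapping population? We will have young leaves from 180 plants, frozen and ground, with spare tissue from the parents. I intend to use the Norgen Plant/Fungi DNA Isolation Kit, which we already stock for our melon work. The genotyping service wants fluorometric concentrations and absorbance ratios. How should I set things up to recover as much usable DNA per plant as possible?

Use the spare tissue to choose a lysis temperature before you touch the population.

With this kit, the standard 65°C incubation can reduce yield. Lysing young leaves at room temperature gives about three times as much DNA from squash and about one and a half times as much from melon, watermelon and tomato. Your young melon leaves should therefore be lysed at about 25°C for 10 minutes.

Whether cucumber benefits is an open question, even though it is related to melon. The response depends on the species. Arabidopsis shows no detectable difference, and the grass Brachypodium hybridum gives about a third more DNA with heat. Either following the manual or dropping the heat without checking could cost you DNA, so do the following.

1. Prepare six to ten frozen powders from leaves of the same age as those you will genotype.
2. Divide each powder into two equal masses, keeping it frozen. Pairing the halves stops differences between leaves from being mistaken for a temperature effect.
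3. Lyse one half at about 25°C and the other at 65°C, both for 10 minutes.
4. Take both through the remaining steps identically, and elute in the same volume.
5. Measure yield with the fluorometer, and record A260/A280 and A260/A230.
6. Compare the halves within each pair, giving most weight to yield. A more concentrated extract can have a higher A260/A230 without containing any less contaminant.

Don't let the sliminess of the tissue decide for you, since it is no substitute for measuring the DNA recovered.

If the unheated halves consistently equal or beat their partners, extract all 180 plants at room temperature. If the heated halves win, or the pairs give no clear answer, run the population at 65°C.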